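If a recipe falls short, how do you know which way to adjust it? Polymer particles made by dispersing an oily solution in water develop large pores only at intermediate oil volumes. Too little oil possibly freezes the pores while tiny, and too much possibly lets their template leak away. The general difficulty is that undershooting and overshooting look alike.

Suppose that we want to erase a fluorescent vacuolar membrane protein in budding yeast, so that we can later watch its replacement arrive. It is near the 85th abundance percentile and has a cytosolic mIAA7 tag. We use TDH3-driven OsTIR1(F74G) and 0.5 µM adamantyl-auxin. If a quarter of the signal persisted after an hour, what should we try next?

Leftover signal, like fine pores, doesn't tell us which side of the optimum we occupy. Receptor corresponds to oil, and ours is already extremely plentiful. Adding another copy could waste weeks and leave old protein that we would mistake for new.

Try less. In yeast, the very strong TDH3 promoter can deplete less completely than moderate ADH1, while causing more loss without auxin. ADH1 ordinarily suffices to remove over 95% of such a protein in an hour. Compare ADH1 and the weak RNR1 promoter with the present strain at 0, 30 and 60 minutes, and take whichever erases most while preserving the untreated signal.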